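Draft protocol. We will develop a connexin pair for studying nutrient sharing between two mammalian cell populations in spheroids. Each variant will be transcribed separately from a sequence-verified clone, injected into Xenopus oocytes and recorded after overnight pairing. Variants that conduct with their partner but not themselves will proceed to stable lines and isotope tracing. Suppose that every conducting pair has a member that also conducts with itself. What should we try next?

Comments. A mixed preparation containing both partners would be the first suspect, but separate transcription from verified clones makes that improbable.

Notice instead that admission to the real system depends on passing in a model of it. Any property that differs between the two can then empty the pipeline of good candidates. With oocytes guarding entry to the spheroids, you could declare the whole library leaky without having tried it in a relevant cell.

Self-coupling of an engineered connexin in oocytes can be undetectable in mammalian cells. The evidence is thin and the cause unknown, so some or all of your positives may persist. Find out before making new mutants:

1. Express the existing variants as green and far-red fusions in separate HEK293FT populations, and confirm membrane localization.
2. Co-plate each against itself, its partner, Cx36 and Cx43. Score dual-labelled single cells in about six replicates, beside known incompatible pairs.
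3. Dual patch the promising combinations in Cx43/Cx45 knockout cells, starting with ten pairs per condition and including untransfected controls.
4. Make stable lines from pairs that conduct together while both self pairings stay at background, regardless of the oocyte result. Redesign those whose unwanted coupling remains.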